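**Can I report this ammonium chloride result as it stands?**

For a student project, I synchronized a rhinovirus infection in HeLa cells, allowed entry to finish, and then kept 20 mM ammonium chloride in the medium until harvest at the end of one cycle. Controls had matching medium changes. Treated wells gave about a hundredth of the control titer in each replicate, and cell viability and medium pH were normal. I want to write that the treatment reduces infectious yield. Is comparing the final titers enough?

**Best answer**

Yes, that comparison supports your sentence.

The time to distrust this design is when the treated wells come out normal. An acidification inhibitor left on from early in infection can spare the final yield, even though the same dose cuts it sharply when first given during exponential growth. Anyone hoping to say that acidification is unnecessary therefore has to try several starting times.

Your titer fell about a hundredfold, however. The schedule has already revealed an effect, so you have no negative result to question and can analyze it in the ordinary way.

For each independent infection, calculate log10(treated titer/control titer). Report the mean of those values with a 95% confidence interval, counting infections rather than duplicate wells as replicates. A hundredfold reduction corresponds to −2. State the dose and exposure period, and show the viability data alongside.

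Keep the wording you proposed. Identifying the affected step, or showing that vesicle pH is responsible, would take further experiments, but your claim about yield depends on neither.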